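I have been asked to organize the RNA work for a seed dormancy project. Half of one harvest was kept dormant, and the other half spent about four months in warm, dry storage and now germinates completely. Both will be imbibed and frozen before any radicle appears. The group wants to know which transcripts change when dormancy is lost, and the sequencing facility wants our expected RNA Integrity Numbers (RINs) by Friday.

I should give the facility two forecasts, with the stored seeds about two units lower. If the dormant seeds give 8 to 9, that means 6 to 7. Full germination makes a single forecast tempting, but viable seeds can yield partly degraded RNA, probably through storage damage or transcript turnover. I cannot count on early imbibition to close the gap, so a cutoff of 7 could remove half my experiment.

The estimate has a narrow basis, so I will pilot both groups side by side. Consistently lower stored replicates, with intact dormant controls, would indicate a treatment effect that re-extraction is unlikely to cure. Poor controls, erratic replicates or values well below 6 would need troubleshooting.

Before shipping, I need agreement on accepting values near 6 and on one tolerant library method for everything.

RIN will track dormancy status, so adjusting for it could erase real biology. I will add an incubation too cold for germination. If both stored sets have low RINs but only one diverges strongly in expression, degradation is unlikely to be the main driver, although individual transcripts could still be biased.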